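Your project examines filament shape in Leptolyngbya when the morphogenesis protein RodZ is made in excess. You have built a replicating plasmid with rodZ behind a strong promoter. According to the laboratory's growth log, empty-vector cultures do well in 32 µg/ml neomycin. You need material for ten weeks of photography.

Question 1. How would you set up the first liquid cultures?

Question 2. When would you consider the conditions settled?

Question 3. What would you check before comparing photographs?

**Answer 1.** Take the neomycin down to low single digits. Start near 2 µg/ml, about one fifteenth of the logged dose, and run a series at 32, 16, 8, 4, 2 and 1. With a dosage-sensitive protein on a plasmid, a strain may last at only about a tenth of what the empty vector allows. More antibiotic probably selects for more plasmid copies, driving the protein to lethal levels.

**Answer 2.** Wait until a dose has supported several successive subcultures without lysis. At every transfer, spin down a sample and look for blue or pink pigment released into the liquid. Choosing the highest dose that turns green at first could leave you about fourfold too high. Both ratios rest on little evidence, from a different organism, so trust your own passages.

**Answer 3.** Verify that the plasmid persists, and show by immunoblot that RodZ exceeds its level in the empty-vector control grown at the same low dose. Test plasmid-free cells as well. If they survive, photograph early passages and recheck the plasmid frequently, keeping the neomycin below the lytic range.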